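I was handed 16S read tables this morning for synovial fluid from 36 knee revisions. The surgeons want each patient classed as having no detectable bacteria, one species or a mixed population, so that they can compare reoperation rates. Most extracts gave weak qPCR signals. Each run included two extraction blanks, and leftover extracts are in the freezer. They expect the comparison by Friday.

The comparison depends on my species counts, and one stray taxon turns "single" into "mixed". Deleting whatever the blanks contain won't protect me. Rare reagent contaminants average a copy per PCR or less, so they can land in a patient's tube and miss both blanks.

I need a reference inside each sample. First I'll check that blank extracts, divided before PCR, share a dominant contaminant. If so, I'll drop clusters under 50 reads and list each blank's top five taxa. Whichever of those is most abundant in a patient's sample sets that sample's level, C. I'll count taxa above C and omit those under 0.2 × C, a starting cutoff to check against my split blanks. Anything between is only likely, and only if every blank lacks it.

Weak samples without that reference need replicate PCRs, from which I'll keep recurring taxa that the controls don't explain.

Then I'll compare reoperation rates with and without the likely calls. I must also warn the surgeons that skin bacteria picked up during aspiration could still pass.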